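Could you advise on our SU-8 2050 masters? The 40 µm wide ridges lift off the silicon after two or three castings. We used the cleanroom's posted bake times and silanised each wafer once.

The likeliest problem is weak adhesion between the SU-8 and silicon, which repeated peeling exposes. Ridges 40 µm wide should survive dozens of castings. Lifted ones can't be usefully repaired, so I'd remake the masters with these causes in mind, in this order:

- The wafer may have been damp or contaminated. Clean with oxygen plasma or your cleanroom's piranha process, dehydrate at 200 °C for 15 minutes and spin as soon as it cools.
- The ridge bases may be undercrosslinked. Posted settings may not suit your thickness, so measure it and check the lamp output. For 50 µm, start around 160 mJ/cm², then bake for 2 minutes at 65 °C and 7 minutes at 95 °C. Filter out light below 350 nm, allowing about 40% more exposure, and bracket the dose.
- Thermal stress may be loosening them. Ramp at 2 to 3 °C/min and cool on the hotplate. After developing, hard bake at 150 °C for 15 minutes with the same ramps.
- The PDMS may be gripping. One good silanisation normally lasts well beyond three casts, but if peeling is stiff, briefly plasma-treat and apply fluorosilane vapour for an hour in a desiccator in the fume hood.

To distinguish these, examine a failed master and a cross-section of an early cast. Clean silicon beneath square ridges suggests poor adhesion, ridges narrower at the base suggest underexposure, and cracks or curled ends suggest stress. Torn PDMS left on the wafer points to the silane.

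The most useful extra step is a 5 µm blanket layer of SU-8 2005, flood-exposed and post-baked before you spin the 2050. The ridges then bond to SU-8, and channel height is unchanged. Cure casts at about 65 °C, let them cool and peel slowly along the ridges.

If lifting continues, switch to SU-8 3050 for better adhesion, or use your first good PDMS cast to make a one-piece polyurethane or epoxy mould.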